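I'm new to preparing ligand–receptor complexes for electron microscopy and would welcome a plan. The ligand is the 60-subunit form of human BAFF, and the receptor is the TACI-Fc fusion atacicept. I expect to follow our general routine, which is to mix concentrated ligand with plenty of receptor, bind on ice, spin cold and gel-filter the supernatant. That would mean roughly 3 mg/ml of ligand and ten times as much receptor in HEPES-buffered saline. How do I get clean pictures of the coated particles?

When these two proteins are mixed at high concentration, the complex precipitates on ice and dissolves again at room temperature. After a cold spin your sample is therefore the pellet. Your general routine would throw it away and purify the leftover atacicept.

Use 20 mM HEPES pH 8.2, 130 mM NaCl throughout, and allow about 11 mg of atacicept for each milligram of BAFF. Give the mixture its hour on ice, and don't be alarmed when it turns cloudy. Centrifuge at 4°C, draw off the liquid and store it until the preparation is finished.

Now add room-temperature buffer to the pellet and let it dissolve. Put the ice bucket away at this point, because cooling makes the material come down again. Gel-filter at room temperature, for which a Superdex 200 Increase 10/30 at 0.6 ml/min will serve, and take the peak that emerges before unbound receptor.

For grids, use 2.5 µl at 20 µg/ml and stain with 2% (w/v) uranyl formate. Image the ligand alone too, and look for separate, coated particles near 340 Å, compared with 220 Å without receptor.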